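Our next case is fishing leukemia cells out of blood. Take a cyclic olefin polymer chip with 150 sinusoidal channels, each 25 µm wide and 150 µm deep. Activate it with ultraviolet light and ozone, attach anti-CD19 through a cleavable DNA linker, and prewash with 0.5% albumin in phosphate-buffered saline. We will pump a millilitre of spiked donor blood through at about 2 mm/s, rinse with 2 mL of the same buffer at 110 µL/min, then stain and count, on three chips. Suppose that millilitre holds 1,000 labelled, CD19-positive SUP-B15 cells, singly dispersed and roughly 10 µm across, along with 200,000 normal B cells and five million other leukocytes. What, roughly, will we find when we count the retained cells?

If this count misled me despite three agreeing chips, what would I have missed? Cells lodging or sticking without antibody would look like capture. But single 10 µm cells have ample room in 25 µm channels, and the oxidized, albumin-blocked plastic is not very adhesive. The total cross-section is about 0.56 mm², so the rinse moves at roughly 3 mm/s, with wall shear near 8 dyn/cm². That should clear loosely held cells. I would need hundreds of stuck blasts to change the reading, and a few is likelier.

Could normal B cells use up the surface? They carry CD19 too, but 200,000 would cover only about 0.1 cm², against roughly 10 cm² of wall for channels a few centimetres long. They will be caught without crowding out the blasts, and the label distinguishes the two.

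I therefore expect several hundred labelled SUP-B15 cells, very roughly 500 to 800, retained mainly through CD19. They will sit among tens of thousands to over 100,000 normal B cells, plus perhaps thousands of other leukocytes. Recovery should be respectable, with leukemia cells making up only around 1% or less of everything retained.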